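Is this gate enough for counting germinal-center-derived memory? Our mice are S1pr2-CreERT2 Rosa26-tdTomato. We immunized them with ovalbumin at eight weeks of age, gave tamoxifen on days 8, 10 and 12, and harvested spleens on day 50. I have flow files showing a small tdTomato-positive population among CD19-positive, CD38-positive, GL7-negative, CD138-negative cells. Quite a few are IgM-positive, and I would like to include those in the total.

Yes, count them. Labeled IgM⁺ cells are suspect with constitutive BAC Aicda-cre and a sensitive reporter, which can permanently mark developing B cells that remain naive. Your driver is S1pr2, which among B cells chiefly marks germinal center cells, and you pulsed it during the response. That developmental route is therefore absent. Count live singlets in your existing gate, whatever their isotype, and report them as memory descended from cells labeled around the pulse. Experience with background varies across labs, so glance at transitional cells when convenient, expecting essentially no label.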